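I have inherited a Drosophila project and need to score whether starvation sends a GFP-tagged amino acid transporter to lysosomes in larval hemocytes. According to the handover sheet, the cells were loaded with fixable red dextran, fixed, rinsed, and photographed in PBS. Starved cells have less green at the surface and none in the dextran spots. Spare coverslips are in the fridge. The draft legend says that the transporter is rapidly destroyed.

No detergent appears anywhere on that sheet. Acid dims GFP, and fixed cells sitting in PBS can still conceal it, so I cannot equate darkness with destruction. I'll put half the spares in 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, then compare background-corrected green in dextran spots across both halves, using neutral buffer and matching exposures. A gain would reveal masked tag, while no gain would leave degradation unsettled. The acid explanation is unconfirmed, and I don't know whether fly cells behave this way, so the untreated half matters.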